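Dear student,

Seeing Congo red vanish from a centrifuged culture, you might credit it all to binding by bacterial polysaccharide. Yet gentamicin, added to maintain a plasmid, can precipitate the dye too, and the paler liquid cannot tell you which happened.

Likewise, a brightly dyed preparation of virus-like particles may owe nearly all its glow to a minority of cell-derived vesicles purified alongside them. In both cases, something uncounted contributes to a total, and the intended subject gets the credit.

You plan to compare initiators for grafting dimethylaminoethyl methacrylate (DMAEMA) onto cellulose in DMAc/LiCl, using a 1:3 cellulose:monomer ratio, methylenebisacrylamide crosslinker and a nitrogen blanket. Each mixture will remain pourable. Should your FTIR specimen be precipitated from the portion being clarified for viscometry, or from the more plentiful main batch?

Your ester band is also a total, answering to attached and unattached polymer alike. Your equivalent of the vesicles is crosslinked PDMAEMA microgel, which regenerating cellulose encloses and washing cannot dissolve. It can raise the band ratio tenfold or more, so the main batch could favour whichever initiator makes the most particles.

Take the clarified portion. Gentamicin can be left out of an assay, but dropping your crosslinker changes the reaction. Fortunately, the particles are about 30 µm across and removable while the cellulose is dissolved. Make sure that clarifying means diluting fivefold with DMAc/LiCl, centrifuging at 1,450 × g for ten minutes and filtering through a 10–16 µm sinter. Only then add water, wash, dry and compare the 1724/897 cm⁻¹ ratios.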